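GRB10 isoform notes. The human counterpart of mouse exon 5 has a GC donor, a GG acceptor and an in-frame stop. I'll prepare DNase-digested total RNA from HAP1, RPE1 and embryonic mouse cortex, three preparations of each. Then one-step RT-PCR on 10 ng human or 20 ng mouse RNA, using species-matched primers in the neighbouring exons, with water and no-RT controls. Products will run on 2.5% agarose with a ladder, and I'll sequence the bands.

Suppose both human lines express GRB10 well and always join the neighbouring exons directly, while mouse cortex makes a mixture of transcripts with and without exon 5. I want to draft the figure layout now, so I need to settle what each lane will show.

The in-frame stop could let nonsense-mediated decay hide an included human transcript, but that requires inclusion in the first place. Although GC donors can work, a GG acceptor lacks the essential AG, and if the neighbouring exons always join directly, there is nothing to degrade. Mouse cortex supplies both templates, and the flanking primers will amplify each.

I'll lay out the ladder, then three HAP1 and three RPE1 lanes, each with one band at the predicted exon-skipped size. The three mouse lanes will each show two bands, separated by the length of exon 5. Water and no-RT lanes will be blank. Sequencing will show the direct junction in the human and lower mouse bands, and exon 5 in the upper mouse band.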